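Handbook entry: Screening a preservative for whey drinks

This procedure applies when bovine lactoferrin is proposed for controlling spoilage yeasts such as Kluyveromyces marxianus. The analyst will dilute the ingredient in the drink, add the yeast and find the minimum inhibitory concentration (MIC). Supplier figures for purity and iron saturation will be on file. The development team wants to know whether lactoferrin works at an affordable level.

1. Screen two sources together in replicate, including a known active one if possible. Against Candida and Cryptococcus in defined media, a purer product can be some eightfold weaker despite equal iron depletion. Whether this holds in foods is unsettled, so test in the drink.
2. If measurable MICs agree within replicate spread, log the lot and skip to step 7.
3. If they plainly differ, make three portions of each to separate iron from source. Leave one alone. Deplete one by dialysis (pH 3 citrate, then water, 24 hours each). Load one with ferric nitrilotriacetate (two irons per protein, pH 7.4, 1 hour), then dialyse against water for 48 hours.
4. Recheck protein, because dialysis can dilute it. Divide molar iron from ICP-MS by twice molar protein for saturation.
5. Test all portions at once, so that conditions match.
6. Suspect iron if depletion lets the weaker source catch up. A difference persisting at similarly low saturation implies another, unidentified cause.
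7. Cost each lot at its MIC in the drink, and advance only those that are affordable.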